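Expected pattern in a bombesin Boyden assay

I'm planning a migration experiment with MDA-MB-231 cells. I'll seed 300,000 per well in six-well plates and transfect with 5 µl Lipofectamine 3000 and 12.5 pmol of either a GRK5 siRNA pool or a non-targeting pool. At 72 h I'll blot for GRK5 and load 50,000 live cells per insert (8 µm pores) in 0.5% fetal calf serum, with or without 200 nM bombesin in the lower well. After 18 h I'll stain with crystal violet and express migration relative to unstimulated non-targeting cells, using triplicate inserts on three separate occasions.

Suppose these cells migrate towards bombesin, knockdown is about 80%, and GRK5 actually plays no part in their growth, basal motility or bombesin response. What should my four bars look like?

You should see two matching pairs. Unstimulated non-targeting cells will be 1 by definition, unstimulated knockdown cells will be about 1, and both bombesin bars will rise above that by the same amount, within experimental scatter.

Lipofectamine can itself affect motility, but to mimic a GRK5 effect it would have to act differently on the two groups. Both receive the same lipid and siRNA doses, recover for 72 h and are loaded as equal numbers of live cells. Any lipid effect is therefore shared and is already in your reference bars. The expected pattern holds, with equal baselines and equal bombesin responses despite a GRK5 band reduced to about a fifth.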